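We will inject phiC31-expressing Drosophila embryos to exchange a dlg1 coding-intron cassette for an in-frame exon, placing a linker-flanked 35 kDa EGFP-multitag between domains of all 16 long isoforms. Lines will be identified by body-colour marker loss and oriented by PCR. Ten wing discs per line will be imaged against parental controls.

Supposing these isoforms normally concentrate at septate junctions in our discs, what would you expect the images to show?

Let's draw the gene first. Losing the body-colour marker tells us that the cassette has been exchanged, and PCR identifies the roughly half of events that face the right way. In those lines, the in-frame exon should be spliced into the long isoforms, giving us fluorescent Dlg1 under its own regulatory sequences. Overexpression is therefore not a concern.

Could 35 kDa of inserted protein disturb folding or targeting? To change the picture, it would have to destabilize Dlg1 or block the interactions that hold it at junctions. That would be a serious worry inside a PDZ domain or the closely coupled SH3-GUK module. Here, though, we have an insertion between domains of a modular scaffold, with linkers on both sides, and EGFP folds independently with its ends fairly close together. A subtle functional cost is possible, but wholesale mislocalization is unlikely. Because dlg1 is X-linked and its loss causes disc overgrowth and lethality, healthy tagged males with normal discs will give us a convenient check as we establish the stocks.

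Could the exon sometimes be skipped, or could shorter isoforms go unlabelled? Either would reduce the labelled share of Dlg1 without moving the tagged molecules. With all 16 long isoforms covered, we should have enough signal.

So we expect correctly oriented lines to show a honeycomb of GFP outlining the epithelial cells in apical sections. In cross-section, the signal should concentrate in an apicolateral band at the septate junctions, just basal to the adherens junctions, with weaker fluorescence further down the lateral membrane and in the cytoplasm. It should closely match anti-Dlg staining, and disc architecture should look normal. Parental controls, and any reverse-orientation lines we image, should show only background fluorescence.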